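One word, "new", has two meanings in the picture memory tests I've been reading about. Said of a near copy, it can mean "I see what changed" or "I don't remember the original". Scoring both as successes makes forgettable pictures seem well discriminated. I take from this that any measure with a second input will favour groups well supplied with that input.

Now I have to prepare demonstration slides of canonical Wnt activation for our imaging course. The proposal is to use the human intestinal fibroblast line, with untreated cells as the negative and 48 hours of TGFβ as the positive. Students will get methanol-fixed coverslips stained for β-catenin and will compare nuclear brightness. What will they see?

Their bright nucleus could be as ambiguous as "new". It might reflect nuclear enrichment, the counterpart of seeing the change, or more protein all over, the counterpart of forgetting. I expect a convincing difference that could teach them to recognise activation in cells that have none.

TGFβ can make a whole fibroblast richer in β-catenin, including the nuclear and dephosphorylated "active" pools, while canonical transcription stays uninduced. I'll make APC knockdown the positive, with a non-targeting control, and add DAPI and a cell stain. Students will subtract secondary-only backgrounds and calculate each cell's nuclear:cytoplasmic ratio. Both treatments should brighten nuclei, but I expect the ratio to rise with knockdown and sag slightly with TGFβ. As labs don't all agree, I'll check ratios and AXIN2 expression in our batch before the course.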